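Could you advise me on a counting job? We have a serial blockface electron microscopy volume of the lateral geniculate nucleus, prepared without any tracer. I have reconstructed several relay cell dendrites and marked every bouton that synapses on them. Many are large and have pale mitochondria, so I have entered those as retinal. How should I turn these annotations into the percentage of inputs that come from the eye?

Your count is only putatively retinal and may be inflated. Interneuron dendritic terminals (F2 boutons) can be equally large, with pale or ambiguous mitochondria.

Inspect every pale or ambiguous bouton, whatever its size. Any that both makes and receives synapses is F2. Trace the rest: a parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin. Divide passing boutons by all boutons, then add unresolved candidates for an upper bound.

Results vary between labs, so score confirmed interneuron terminals blind to see how often yours look retinal.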